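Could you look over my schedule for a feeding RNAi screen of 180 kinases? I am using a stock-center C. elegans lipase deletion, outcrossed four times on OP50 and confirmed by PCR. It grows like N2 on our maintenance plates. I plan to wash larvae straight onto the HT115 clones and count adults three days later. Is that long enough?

A quick count could blame the lipase for another gene's effect. A background mutation, like the copper-importer defect in RB2355, can be nearly silent on OP50 yet roughly double development time on HT115 without RNAi. Outcrossing may leave it behind, undetected by your PCR.

First, time several outcrossed lines, N2 and an independent lipase null to mid-L4 on OP50 and pure empty-vector HT115, allowing at least five days. Use bleached eggs, since even 1% OP50 can mask the delay. Keep lines matching the independent null, then choose your counting day.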